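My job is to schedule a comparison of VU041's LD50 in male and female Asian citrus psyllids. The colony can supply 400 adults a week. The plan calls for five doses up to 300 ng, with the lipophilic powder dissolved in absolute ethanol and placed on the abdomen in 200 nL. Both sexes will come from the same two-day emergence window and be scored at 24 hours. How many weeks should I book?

Age differences would be most people's first worry, but the shared emergence window disposes of them. What my calendar really rests on is the assumption that a dose put on the outside arrives on the inside. Where something dense lies between, the response can reflect access more than sensitivity. I remember that the enzyme MboI cuts DNA poorly in thick sections of fixed tissue, possibly because it struggles to diffuse in, although the DNA is there to be cut.

For me, the obstacle would be the cuticle. Both sexes could survive every dose, leaving no LD50 to compare, and extra cohorts would merely make them look convincingly insensitive.

The remedy is a particular fact about this system. Fully dissolved VU041 needs a trace of nonionic surfactant to show its contact potency, which can otherwise be understated more than tenfold. Better spreading and uptake on wax is the probable reason.

So I will leave the solvent and top dose alone, and put 0.01% Tween-80 in all dilutions and controls. Week one will be a pilot at 300, 100, 33, 11 and 3.7 ng, to centre the series and check that vehicle mortality is under 10%. Then I will book three weekly cohorts of 120 adults, ten per sex for each dose and the control, all treated in that same Tween vehicle.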